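Dye escaping from vesicles mixed with citrate-coated gold looks like proof that the particles alone damage membranes. But replace the surrounding saline with sucrose and the leakage nearly vanishes. The salt is a participant, perhaps stiffening the membrane or aggregating the gold.

In yeast cultures the interference runs the other way. Citrate-phosphate supplied merely to hold a neutral pH can stall the start of growth, and nobody knows why. In both cases, a plentiful part of the medium shapes the outcome.

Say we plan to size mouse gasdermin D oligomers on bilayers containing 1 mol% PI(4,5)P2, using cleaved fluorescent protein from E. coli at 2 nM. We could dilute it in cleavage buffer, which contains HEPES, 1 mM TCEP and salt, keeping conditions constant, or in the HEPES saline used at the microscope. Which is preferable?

Constancy would keep one helper in overwhelming excess, where slight reactivity counts. TCEP is our counterpart to the salt and the yeast buffer, and here the risk is lost signal, leaving us to describe assembly from a sparse remnant.

Take the microscope's saline. Millimolar TCEP, DTT or 2-mercaptoethanol can suppress stable binding of nanomolar gasdermin D, and whereas yeast can be buffered lightly, no lower dose is known to be safe. Account for stock carryover too. Since laboratories disagree, check a 1 mM sample in parallel, counting spots per area before fitting brightness. Test for S-acylation by hydroxylamine-dependent capture as well, because the cysteines you meant to protect may already be modified.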